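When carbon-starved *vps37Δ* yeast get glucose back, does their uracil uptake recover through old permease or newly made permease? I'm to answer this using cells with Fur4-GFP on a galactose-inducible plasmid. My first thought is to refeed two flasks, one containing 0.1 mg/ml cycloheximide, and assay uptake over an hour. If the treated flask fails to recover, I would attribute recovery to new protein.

That inference requires old permease to travel normally in cycloheximide. It's a standard assumption, and in these cells it is false. Adding that dose at refeeding prevents detectable return of internalized Fur4-GFP. Both explanations therefore predict a treated flask that fails to recover, and I could credit new synthesis for work done by recycled protein. No one can yet say why the drug does this, but I can design around it.

I need to cut off the supply of new Fur4-GFP while leaving translation running.

1. I'll give the mutant and a wild-type strain with the same plasmid 90 minutes in galactose to build up the tagged permease.
2. I'll add glucose for 20 minutes to turn the promoter off, then record uptake and take images.
3. I'll wash the cells into carbon-free medium for 60 minutes and confirm that the fluorescence has left the surface.
4. I'll add glucose back, with no cycloheximide.
5. I'll track uracil uptake and plasma membrane fluorescence together for the next hour.

Wild type shows no return under this schedule, which rules it out as a positive control but makes it useful for spotting leftover synthesis. If its surface brightens, I'll have to check my shutoff before interpreting the mutant. The images matter as well, because they connect any gain in uptake to the tagged protein made before repression.

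In *vps37Δ*, I expect fluorescence to return within the hour as uptake climbs. That would answer the question for plasmid-expressed Fur4-GFP, while Fur4 at its native level would need a separate test.

I could still treat a portion of the mutant culture with cycloheximide, but I won't count its failure to recover as evidence for new permease. If surface signal and uptake rise together after shutoff in the untreated mutant while wild type stays flat, I'll conclude that existing permease is returning and restoring uptake.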